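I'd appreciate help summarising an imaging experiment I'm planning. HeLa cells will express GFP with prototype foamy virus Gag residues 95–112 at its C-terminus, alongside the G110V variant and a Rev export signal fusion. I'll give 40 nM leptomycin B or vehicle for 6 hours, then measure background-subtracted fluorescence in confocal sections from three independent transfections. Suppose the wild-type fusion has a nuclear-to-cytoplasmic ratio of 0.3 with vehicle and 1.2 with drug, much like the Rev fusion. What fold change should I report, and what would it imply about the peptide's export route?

The nuclear-to-cytoplasmic ratio rises from 0.3 to 1.2, which is a fourfold increase. Calculate that change within each transfection, then give the mean and spread of the three values.

Might leptomycin B drive GFP into the nucleus whatever is attached to it? The drug inactivates CRM1, and GFP alone is not a meaningful CRM1 cargo. At about 27 kDa, it diffuses through nuclear pores and sits at a ratio near or slightly above 1 with or without drug. Your fusion is barely larger, so a starting ratio of 0.3 indicates that the peptide is keeping it out of the nucleus, and 1.2 is about what free equilibration gives once export stops. The tag therefore cannot explain the shift. The matching Rev response shows that the drug worked, and G110V should be evenly distributed in both conditions if it disables the signal.

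Report a fourfold increase in the nuclear-to-cytoplasmic ratio, indicating that Gag residues 95–112 act as a leptomycin B-sensitive nuclear export signal using the CRM1 pathway.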